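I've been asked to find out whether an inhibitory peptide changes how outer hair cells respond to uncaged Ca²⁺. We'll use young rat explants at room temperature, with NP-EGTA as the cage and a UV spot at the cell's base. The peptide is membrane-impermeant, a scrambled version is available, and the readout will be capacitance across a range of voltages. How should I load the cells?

A whole-cell pipette is the obvious route, though it connects the cell to a reservoir of something that binds the messenger under study. Measuring tools that act on their targets can shift every group's baseline together. Here, fresh cage arriving from the pipette probably soaks up Ca²⁺, and patching can slow its spread and make one direction seem faster.

To be misled by that, I'd have to be reporting how Ca²⁺ travels in an undisturbed cell. I'm timing no spread and comparing no directions. I need to control voltage, read capacitance and deliver a compound that can't cross the membrane, all of which call for patching.

I'll put the cage and peptide in the internal solution, record whole-cell, and interleave cells given the scrambled version.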